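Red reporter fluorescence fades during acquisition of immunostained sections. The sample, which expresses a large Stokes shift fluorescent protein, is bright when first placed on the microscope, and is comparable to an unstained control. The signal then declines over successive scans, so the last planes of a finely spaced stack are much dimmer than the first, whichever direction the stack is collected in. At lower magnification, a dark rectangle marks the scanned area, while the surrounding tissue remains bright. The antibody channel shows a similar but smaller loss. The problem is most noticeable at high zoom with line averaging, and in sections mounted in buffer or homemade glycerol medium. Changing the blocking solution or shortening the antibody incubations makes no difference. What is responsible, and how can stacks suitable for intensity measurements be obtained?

This is photobleaching. The dark rectangle and the loss in either stack direction show that scanning is responsible. Every scan exposes tissue above and below the focal plane, so zoom, averaging and fine steps multiply the dose, while buffer and plain glycerol offer little protection.

Remount in an antifade compatible with fluorescent proteins, such as ProLong Diamond or Glass, and let it cure fully. Use a non-setting antifade if tissue thickness matters. Then reduce the dose: start with a quarter of the laser power, no averaging, a dwell time near 1 microsecond, lower zoom and z steps of about half the optical section thickness. Recover signal with the most sensitive detector, a wide emission window and a pinhole of 1.5 Airy units. Excite near the protein's peak, and remember that a 488 nm scan for a green antibody may also bleach it. Locate fields by transmitted light and collect the reporter first where possible.

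To validate the settings, acquire the same stack twice in a spare field, aiming for under about 5% loss. Then measure only fresh fields, with identical settings and at matched depths.

If fading persists, use fewer planes, try a spinning disk, or stain the reporter with an antibody and a photostable dye, although that measures it less directly. Software bleach correction is a last resort because it can erase real differences.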